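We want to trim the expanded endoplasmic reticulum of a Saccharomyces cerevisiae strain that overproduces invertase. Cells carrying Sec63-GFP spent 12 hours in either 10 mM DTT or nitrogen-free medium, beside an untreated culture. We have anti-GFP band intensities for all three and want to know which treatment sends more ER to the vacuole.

Let D be the fraction of reporter delivered and p the fraction of that cleaved. Then free GFP / total GFP ≈ D × p. DTT can inhibit vacuolar proteases, lowering p enough to invert the ranking.

Therefore estimate D by imaging, since uncleaved GFP also fluoresces. Using a vacuole marker, calculate background-corrected vacuolar / whole-cell fluorescence, subtract the untreated value, and rank on that. This estimate is unvalidated and pH-sensitive, so check close calls by electron microscopy.

Counting cargo-bearing autophagosomes suits fusion-defective fission yeast, but in Saccharomyces, DTT-induced ER whorls bypass autophagosomes.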